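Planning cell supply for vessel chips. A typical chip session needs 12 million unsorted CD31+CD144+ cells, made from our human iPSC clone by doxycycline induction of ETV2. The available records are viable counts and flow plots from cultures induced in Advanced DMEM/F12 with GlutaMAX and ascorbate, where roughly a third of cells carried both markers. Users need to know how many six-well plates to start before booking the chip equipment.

Scaling up from those records would fill the chips with mostly non-endothelial cells. Correct the induction before calculating plate numbers.

1. Seed 2 million cells per Matrigel-coated well in mTeSR with 10 µM Y-27632. Dense seeding allows for the coming cell loss.
2. Confirm near confluence after 24 hours and rinse, because mTeSR contains insulin, which lowers purity.
3. Feed plain DMEM/F12 with 1 µg/mL doxycycline daily for three days, without serum, growth factors or insulin. Advanced DMEM/F12 contains insulin and is no substitute.
4. Harvest with Accutase at 72 hours, count and stain. Expect over 95% double-positive cells, but confirm this over three runs because clones may differ.
5. Calculate yield as viable cells harvested × double-positive fraction ÷ cells seeded. Budget for a value below one, since there is no net growth.
6. Divide the requirement by yield × cells seeded per well. If your yield were 0.5, you would need 12 wells, or two plates, plus spares.
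7. Test function separately, because markers cannot guarantee performance on a chip.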